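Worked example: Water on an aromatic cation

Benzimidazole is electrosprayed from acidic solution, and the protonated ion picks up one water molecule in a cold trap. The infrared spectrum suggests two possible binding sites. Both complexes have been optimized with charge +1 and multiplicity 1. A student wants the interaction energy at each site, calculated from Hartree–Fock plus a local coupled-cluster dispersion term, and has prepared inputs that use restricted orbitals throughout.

The choice of reference in this method, HFLD, needs attention when a fragment has unpaired electrons. Unrestricted and restricted determinants then give different interaction energies, and the unrestricted energy is the better default even though dispersion requires restricted orbitals. This ion, however, was made by adding a proton. It and water are both ordinary closed-shell singlets, for which an unrestricted calculation simply returns the restricted Hartree–Fock (RHF) solution. The student's inputs are right, and the work proceeds as usual.

1. Define the protonated ion and water as the two fragments. Run RHF on each complex and on its fragments, holding the geometry fixed and retaining the full complex basis to correct for basis set superposition.
2. Calculate the interfragment dispersion from the same RHF orbitals, and form ΔE_int = E_RHF(complex) − E_RHF(ion) − E_RHF(water) + E_disp.
3. Use TightPNO with TCutPNO = 10⁻⁸, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. Cheaper settings can blur a small difference between binding sites. Check that the virtual orbitals localize properly, because large diffuse bases can cause trouble in delocalized systems. Do not extrapolate the pair natural orbital space, since HFLD does not converge smoothly with it.
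4. Compare one complex with DLPNO-CCSD(T). HFLD assumes that the omitted nondispersive correlation and triples contributions roughly cancel, and this assumption applies to closed shells too. If a local energy decomposition shows a large nondispersive term, use the full method for both sites.
5. Report the two interaction energies and their difference. The more negative value marks the stronger interaction, although a gap of only a few tenths of a kcal/mol should be treated as unresolved.

There is no spin contamination to assess and nothing to gain from comparing open-shell references.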